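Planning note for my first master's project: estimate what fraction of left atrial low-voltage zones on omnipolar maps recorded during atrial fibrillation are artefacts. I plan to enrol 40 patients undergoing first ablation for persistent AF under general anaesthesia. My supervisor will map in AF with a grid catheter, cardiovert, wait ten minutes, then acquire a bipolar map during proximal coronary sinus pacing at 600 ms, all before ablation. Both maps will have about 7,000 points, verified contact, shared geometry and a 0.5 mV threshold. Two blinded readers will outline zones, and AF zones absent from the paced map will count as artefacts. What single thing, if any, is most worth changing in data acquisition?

We are calling a zone an artefact whenever it disappears on the paced map, so we need to ask what else could make it disappear. Dense sampling, verified contact and shared geometry limit gaps and misregistration, and blinding limits reader bias. Both maps precede ablation, and ten minutes gives reasonable time for the immediate effects of cardioversion to settle.

Next we have omnipolar voltage on one side and bipolar on the other. Bipoles read low when a wavefront crosses them sideways, so the paced map could falsely confirm some AF zones. That matters, but if we keep the same grid catheter and its raw signals, we should be able to process both maps alike. This assumes our system permits reprocessing; otherwise we select omnipolar mode when recording.

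Even with matched processing, we have tested the tissue at only one slow rate and from one direction. Dense scar should read low under almost any conditions. Patchily fibrotic muscle, however, can conduct well enough at 600 ms to exceed 0.5 mV, then show delay, fractionation and low voltage when activated early or across its fibres. AF imposes both stresses. Healthy muscle can also read low in AF through wavefront collision and incomplete recovery. Our rule labels both cases artefacts, and neither reprocessing nor more patients can recover a response we never recorded.

The main risk is therefore that we count real, functionally abnormal tissue as artefact. We should add one paced map before ablation, using short-coupled extrastimuli from a second site such as the left atrial appendage, with omnipolar processing throughout. Keeping the coupling interval a little above refractoriness will help maintain capture, though we may still reinduce AF. Zones that reappear count as rate- or direction-dependent, and only those absent from both paced maps count as probable artefacts.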